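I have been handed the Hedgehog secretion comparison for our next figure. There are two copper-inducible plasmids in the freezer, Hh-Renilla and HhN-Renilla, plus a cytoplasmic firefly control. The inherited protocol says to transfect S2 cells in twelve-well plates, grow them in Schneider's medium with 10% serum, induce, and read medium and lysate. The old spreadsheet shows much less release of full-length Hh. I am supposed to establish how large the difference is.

First I need to add cholesterol, both before and during expression. S2 cells cannot synthesise it, and serum alone may leave overexpressed Hh without enough for self-cleavage. Precursor stuck in the endoplasmic reticulum would brighten my lysates, and I could wrongly blame the anchor.

After transfection, I'll give both constructs water-dispersible cholesterol at 1×, or 4 µL of 250× stock per mL, for five days, renewing it with every feed. Then I'll induce for 36 hours in fresh supplemented medium with 100 µM copper sulfate.

I don't know what our serum provides, so I'll also try 0, 0.5×, 2× and carrier alone. Signalling-domain blots will give me f, the 56 kDa band divided by the sum of the 56 and 80 kDa bands. I'll keep the lowest dose where f plateaus and firefly indicates healthy cells.

Relieving a shortage should raise f and R, the medium/lysate activity ratio, for full-length Hh without raising HhN release. I'll report dose, f and R. Since the constructs traffic differently, I won't call the remaining difference anchor strength.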